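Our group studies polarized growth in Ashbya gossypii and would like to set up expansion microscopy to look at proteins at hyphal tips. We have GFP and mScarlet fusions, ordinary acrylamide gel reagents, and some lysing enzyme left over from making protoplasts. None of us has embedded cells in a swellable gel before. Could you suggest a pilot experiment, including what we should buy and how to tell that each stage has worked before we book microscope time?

Try fourfold U-ExM on young germlings, using your brightest GFP tip fusion and an untagged control. Buy sodium acrylate, formaldehyde, poly-L-lysine, calcofluor, a fluorescent NHS ester, anti-GFP and a secondary antibody, since denaturation destroys both fusions' fluorescence.

Fix in 3.7% formaldehyde for 30 minutes and confirm that tip signal survives. Digest in buffered 1.2 M sorbitol, sampling until calcofluor outlines disappear but tips remain intact. Try Zymolyase if walls persist.

Anchor overnight at 37°C in 0.7% formaldehyde and 1% acrylamide. Embed on coated coverslips in PBS containing 19% acrylate, 10% acrylamide, 0.1% bisacrylamide and 0.5% each TEMED and APS (one hour, 37°C). Practise on blanks, which should quadruple in water.

Denature for 90 minutes at 95°C (200 mM SDS, 200 mM NaCl, 50 mM Tris, pH 9), wash, stain and expand. Book once widefield shows unbroken hyphae four times wider, with labelled tips.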